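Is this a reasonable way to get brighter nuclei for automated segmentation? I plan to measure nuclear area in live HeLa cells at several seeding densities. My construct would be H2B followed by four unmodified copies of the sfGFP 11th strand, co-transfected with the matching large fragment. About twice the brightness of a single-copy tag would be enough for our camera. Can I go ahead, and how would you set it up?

The brightness gained by repeating a strand depends on which split protein it comes from. Native mNG3A repeats add little on H2B in HeLa cells, with four copies only about a third above one, and the related mNG3K also gains poorly. That is why mNG3A arrays call for trimmed, redesigned strands.

Yours comes from sfGFP. Those tags give more than double the signal at four copies with no redesign, which meets your requirement. Set it up in the ordinary way.

1. Clone the four unmodified strands in frame after H2B, separated by flexible linkers. Sequence the whole array, because repeated DNA can lose units during cloning.

2. Transfect it with the matching large fragment. In a 24-well plate, 100 ng of tag plasmid and 400 ng of large-fragment plasmid per well is a reasonable starting point. A co-expressed fluorophore of another colour will identify transfected cells.

3. Include untransfected cells and a well without the tag, using empty vector to keep total DNA equal among transfections. These show the background that your segmentation must reject.

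4. Allow a day or two for expression and maturation, then confirm that fluorescence follows the chromatin. Set exposure from the actual images, since four copies need not mean four times the light. Avoid saturating the detector, which can make nuclei appear larger.

5. Overlay the automatic outlines on a few sparse and crowded fields. Adjust the software until it separates touching nuclei, and exclude mitotic cells, whose condensed chromosomes do not represent nuclear area.

6. Fix the imaging and analysis settings, and use them at every density so that the areas are comparable.

Order the four-copy sfGFP construct as you have drawn it and proceed to the density series.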